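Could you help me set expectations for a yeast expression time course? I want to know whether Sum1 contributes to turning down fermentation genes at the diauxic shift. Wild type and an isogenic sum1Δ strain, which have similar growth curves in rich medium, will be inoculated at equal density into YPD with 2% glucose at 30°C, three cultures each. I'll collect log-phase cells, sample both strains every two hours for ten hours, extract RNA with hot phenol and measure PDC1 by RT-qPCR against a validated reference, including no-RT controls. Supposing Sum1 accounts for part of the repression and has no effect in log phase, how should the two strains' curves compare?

The curves should start together and separate as glucose runs out. PDC1 mRNA should fall in both strains, but less steeply or less completely in sum1Δ, leaving the mutant above wild type at the later time points.

The early overlap follows from Sum1 having no effect in log phase, when PDC1 is strongly expressed. At the shift, the mutant loses only Sum1's share of the repression. The rest of the response to glucose depletion still operates, so it should end below its own starting level. How wide the gap becomes depends on that share, which you can't predict beforehand.

A mutant that simply reached the shift later would also hold more PDC1 at a given hour. That would require it to exhaust its glucose appreciably later, which would normally show as slower growth or a delayed bend in the growth curve. Your strains have similar curves and start at equal density in the same medium, so a lag large enough to explain a sustained gap across two-hour samples is unlikely. Comparing them at matching times is reasonable.

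Plot reference-normalised PDC1 on a log scale relative to wild-type log phase, treating each culture as one replicate, and test the strain-by-time interaction. Equal starting levels followed by a smaller decline in sum1Δ would support a contribution from Sum1 to turning PDC1 down, whether it acts directly or indirectly.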